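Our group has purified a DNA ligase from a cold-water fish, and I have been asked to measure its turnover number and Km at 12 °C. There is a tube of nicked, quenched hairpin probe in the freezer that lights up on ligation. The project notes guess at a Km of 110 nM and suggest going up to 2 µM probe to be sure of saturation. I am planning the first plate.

I need to know how much probe can report faithfully before I chase saturation. Concentrated beacons can brighten late, giving low slopes that I might blame on the enzyme. Roughly 300 nM is a tentative warning level, and I cannot assume it transfers to this probe in the cold.

I will spend most of the plate on eight triplicate levels spanning 10–225 nM, adding 300, 600 and 1,200 nM just to look for lags and falling rates. My cutoff goes safely beneath either sign.

If rates turn down, I will repeat the range with end-labelled DNA lacking the quencher, stop early, and quantify product amounts on a urea gel. I will entertain a Ki only if those drop too. Lag-free upper wells that match the gel can join the fit.

After converting slopes with the sealed-minus-nicked calibration factor, I will fit Michaelis–Menten and divide Vmax by enzyme concentration. Stopping around twice Km costs precision, so I will refit without the top point. If Km lies near the ceiling, I need gel time courses.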